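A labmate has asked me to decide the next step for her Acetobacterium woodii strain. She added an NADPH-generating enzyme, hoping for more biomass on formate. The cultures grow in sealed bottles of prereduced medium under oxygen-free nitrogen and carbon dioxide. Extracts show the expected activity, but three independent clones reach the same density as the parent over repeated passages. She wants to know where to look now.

Most people would check flux through the enzyme in living cells, then ATP supply and assimilation. Is there any reason to wait? In aerated formate cultures, added NADPH supply can produce enough reactive oxygen species to obscure its benefit. Reports are mixed, so there I'd check by comparing both strains with and without antioxidant.

But that damage needs oxygen, and her bottles contain none. The usual route is right. I'll record no growth benefit under these conditions and arrange isotope tracing. If the enzyme carries flux, I'll examine energy supply and assimilation next.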